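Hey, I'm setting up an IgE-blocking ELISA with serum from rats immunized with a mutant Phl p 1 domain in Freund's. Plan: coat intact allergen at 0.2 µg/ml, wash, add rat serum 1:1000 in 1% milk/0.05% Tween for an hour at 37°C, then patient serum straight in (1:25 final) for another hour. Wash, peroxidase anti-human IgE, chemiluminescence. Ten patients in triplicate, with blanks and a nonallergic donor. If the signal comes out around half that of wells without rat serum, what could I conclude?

I'm comparing wells with immune rat serum against wells with none, so the difference includes ordinary serum proteins and adjuvant-induced antibodies as well as antibodies to the domain. Could the proteins alone halve the signal? At 1:1000, rat serum contributes roughly 0.06 mg/ml protein, against several mg/ml from milk and around 3 mg/ml from patient serum. That is too little to make nonspecific masking plausible, particularly with Tween present.

Antibodies raised by Freund's would have to bind Phl p 1 or interfere with human IgE strongly at that dilution. I see little reason to expect either. Unbound rat material is washed away before the conjugate goes in, and conjugate cross-reaction with bound rat antibody would raise the signal, hiding inhibition. Preimmune or adjuvant-only serum would be a useful confirmation, but I'd expect it to read close to buffer.

I also wonder whether adding patient serum without washing creates a mismatch. It doesn't, provided the comparison wells receive the same volume of milk diluent first, so that both end at 1:25. Leaving the rat antibodies present simply maintains competition.

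With background subtracted and the signal in the linear range, I'd conclude that immunization with the mutant domain induced antibodies that recognize intact Phl p 1 and block about half of these patients' detectable IgE binding under these conditions. They could act through overlapping epitopes or nearby steric hindrance. I wouldn't infer that exactly half the epitopes are covered, or that allergic reactions would be halved.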